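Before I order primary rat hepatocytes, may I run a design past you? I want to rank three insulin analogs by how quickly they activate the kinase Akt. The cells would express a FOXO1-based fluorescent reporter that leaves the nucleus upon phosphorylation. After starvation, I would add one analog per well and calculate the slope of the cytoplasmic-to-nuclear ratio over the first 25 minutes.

Your ranking needs an inhibitor pilot. For roughly an hour after starved MCF10A mammary cells receive epidermal growth factor plus insulin, this kind of reporter is not specific for Akt. That isn't established for hepatocytes, but if it carries over, your slopes would misstate Akt's speed.

For each analog, pretreat for 30 minutes with vehicle, a working dose of the Akt inhibitor MK2206, or a several-fold higher dose. Stimulate and image every five minutes for three hours. Include medium-only additions, and fix the handling and repeat if they raise the ratio.

Keep the slopes if MK2206 removes the whole early rise and a second inhibitor, ipatasertib, agrees. Needing the higher dose suggests underdosing.

*How much can I trust that, and what if the rise won't go away?*

Complete suppression by both drugs is good evidence for your conditions. A surviving rise is ambiguous, so verify the blockade by measuring phosphorylation of Akt's substrate PRAS40. In that case, use the reporter only after the rise subsides in inhibited cells, and try timed phosphorylated Akt immunoblots first for your ranking.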